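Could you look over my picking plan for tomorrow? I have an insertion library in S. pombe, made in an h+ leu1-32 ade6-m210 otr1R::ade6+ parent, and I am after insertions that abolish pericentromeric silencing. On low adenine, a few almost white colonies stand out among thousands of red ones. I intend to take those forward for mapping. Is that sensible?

Taking the palest colonies is standard practice, and it misleads when the parent carries ade6-DN/N, where complete heterochromatin loss looks pink and whiter colonies can be chaperone or transcription mutants. Your parent has ade6-m210, so complete loss should look almost white, and your plan is sound. Collect those colonies along with any faint pinks, and restreak them before mapping. Labs have not all seen the same shades, so include the parent and a clr4∆ strain with your allele, and check that your picks resemble the latter.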